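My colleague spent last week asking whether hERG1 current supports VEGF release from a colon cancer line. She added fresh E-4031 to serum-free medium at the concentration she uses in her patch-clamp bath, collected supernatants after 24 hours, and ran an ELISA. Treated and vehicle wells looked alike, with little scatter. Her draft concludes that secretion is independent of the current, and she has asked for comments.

This result is inconclusive for now, because nothing shows that the channels were blocked in the wells. A dose that works in bath saline can lose much of its effect within minutes in medium. Fresh addition and omitting serum do not rule this out, and consistently underdosed wells can agree beautifully. Evidence for the effect is limited, so E-4031 itself needs testing.

She should prepare doses from her usual one to several tens of times higher in fresh saline, in medium incubated for 15 minutes, and in medium left on cells for 24 hours. Using hERG1-expressing cells, she should record tails at −120 mV after 10 seconds at 0 mV, including drug-free medium controls. Percentage block is 100 × (1 − treated current / control current).

If her dose still blocks strongly, the null carries weight. Otherwise, she should repeat the ELISA with doses reaching lasting, strong block. Any fall in VEGF per cell should track block, recur with another blocker, spare another secreted product, and be absent from an EAG-expressing line lacking hERG1.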